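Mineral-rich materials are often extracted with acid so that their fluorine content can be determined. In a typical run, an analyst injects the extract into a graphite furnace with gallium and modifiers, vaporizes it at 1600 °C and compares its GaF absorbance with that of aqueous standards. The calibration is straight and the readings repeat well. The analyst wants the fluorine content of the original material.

The telling detail is 1600 °C applied to extracts likely to contain calcium and phosphate.

Question 1: Why does that matter?

Answer: Such heat lets calcium cut recovery by roughly a fifth, probably through CaF, and increases phosphate's positive bias. Aqueous standards experience neither.

Question 2: What should change?

Answer: Scan 1000–1600 °C with standards and extracts, then remeasure just above the peak-response temperature, usually at 1300 °C, where GaF forms efficiently.

Question 3: What still needs checking?

Answer: The magnitudes are uncertain and some phosphate overlap can remain, so test recovery with and without both interferents.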